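Anything tested only against its absence collects credit for whatever its packaging does.

In fly neurons, a gene-silencing RNA hairpin can activate the energy sensor AMPK even when it has no target, possibly by engaging the silencing machinery. Against flies expressing no hairpin, the silenced gene seems responsible.

Likewise, some fluorescent protease probes label serum albumin even with their reactive group removed, for unknown reasons. Counting all the fluorescence in a gel lane then exaggerates enzyme activity. Both errors show up when a disabled version is run.

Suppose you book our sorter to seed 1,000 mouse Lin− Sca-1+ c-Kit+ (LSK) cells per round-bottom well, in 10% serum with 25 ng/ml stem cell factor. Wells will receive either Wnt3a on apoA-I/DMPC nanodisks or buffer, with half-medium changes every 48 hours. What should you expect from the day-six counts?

Your treatment has an active part and a body that carries it, and your control lacks both, so their effects will be pooled. Wnt3a corresponds to the targeting sequence or reactive group, and the disk to the rest of the molecule. Expect treated wells to win, by a margin that overstates Wnt3a's contribution.

That direction has to be known from experiment. Empty disks can raise both total cells and absolute LSK numbers under these conditions, without detectable β-catenin stabilization. The mechanism is unknown and the evidence limited. Although the disks resemble HDL, its suppression of progenitors in fat-fed mice does not predict this culture.

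Please add empty-disk wells with the same lipid composition, lipid and apoA-I doses, residual detergent and feeding. Multiply viable counts by the LSK fraction, then report empty over buffer for the carrier and loaded over empty for Wnt3a.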